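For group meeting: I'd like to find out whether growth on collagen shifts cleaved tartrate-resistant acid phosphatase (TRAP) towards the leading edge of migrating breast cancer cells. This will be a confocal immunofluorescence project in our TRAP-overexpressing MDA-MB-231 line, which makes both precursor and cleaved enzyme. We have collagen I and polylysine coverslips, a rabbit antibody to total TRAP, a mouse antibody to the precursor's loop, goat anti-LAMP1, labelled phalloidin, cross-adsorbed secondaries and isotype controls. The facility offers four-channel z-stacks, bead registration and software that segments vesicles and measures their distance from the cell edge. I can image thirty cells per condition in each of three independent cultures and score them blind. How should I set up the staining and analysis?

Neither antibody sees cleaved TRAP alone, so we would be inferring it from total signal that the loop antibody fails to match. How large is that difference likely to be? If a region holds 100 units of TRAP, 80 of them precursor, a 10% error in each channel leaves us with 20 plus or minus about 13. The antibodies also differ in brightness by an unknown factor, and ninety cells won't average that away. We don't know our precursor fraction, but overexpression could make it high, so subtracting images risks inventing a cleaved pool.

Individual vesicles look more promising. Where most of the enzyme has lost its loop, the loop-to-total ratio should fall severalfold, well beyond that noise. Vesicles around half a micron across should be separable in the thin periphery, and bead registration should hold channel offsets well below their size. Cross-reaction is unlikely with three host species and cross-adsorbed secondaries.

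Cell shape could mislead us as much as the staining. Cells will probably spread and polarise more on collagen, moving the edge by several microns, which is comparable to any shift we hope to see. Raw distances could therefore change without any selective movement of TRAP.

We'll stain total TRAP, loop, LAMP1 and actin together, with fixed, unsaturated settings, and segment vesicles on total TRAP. Before naming any of them cleaved, we should ask whether losing a signal has to mean losing the epitope. A different conformation or a binding partner inside vesicles could hide an intact loop and produce the same severalfold drop. We don't know that this happens, but precursor elsewhere in the cell cannot settle it, because its surroundings differ.

So we'll include cells that show precursor and no detectable cleaved form on a reducing blot, checking the parental line for this first, and stain and image them identically. Finding total-positive, loop-poor vesicles there would mean the pattern cannot identify cleavage.

Scoring blind, we'll compare the fractions of TRAP and LAMP1 vesicles in the front quarter of each cell across coatings, with cultures as replicates. We'll provisionally attribute a shift of loop-poor vesicles to cleaved enzyme only if the precursor-only cells lack that mismatch. Otherwise we'll report how collagen affects TRAP's position and leave its form unassigned.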